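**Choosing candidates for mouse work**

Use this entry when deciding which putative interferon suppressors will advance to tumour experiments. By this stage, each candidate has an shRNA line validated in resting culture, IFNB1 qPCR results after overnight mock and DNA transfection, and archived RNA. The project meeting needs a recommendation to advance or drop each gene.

1. Before dropping a gene, quantify its transcript in the archived RNA from all four groups. Stimulation can undo knockdown even when expression in controls is unchanged.
2. Calculate 2^−(ΔCq_shRNA − ΔCq_control) per treatment, using target minus reference Cq. This gives the fraction left at harvest.
3. Mark negative candidates "unresolved" if stimulation pushes that fraction toward 1, because depletion did not last. This effect is sparsely documented, so check each gene.
4. Retest unresolved genes by knockout or acute inhibition before allocating mice, because these work independently of RNA interference.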